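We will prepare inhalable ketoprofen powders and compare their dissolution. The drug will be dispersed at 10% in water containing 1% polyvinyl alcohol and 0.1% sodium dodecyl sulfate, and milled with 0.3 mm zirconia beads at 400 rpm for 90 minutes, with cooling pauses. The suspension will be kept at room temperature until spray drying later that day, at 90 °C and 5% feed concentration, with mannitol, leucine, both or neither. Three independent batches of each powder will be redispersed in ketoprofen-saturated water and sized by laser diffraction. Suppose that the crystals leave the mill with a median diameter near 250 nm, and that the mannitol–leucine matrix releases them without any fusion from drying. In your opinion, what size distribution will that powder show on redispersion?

If I imagine this powder coming back coarse in all three batches, with no fusion during drying, I have to look at the wait between mill and dryer. Every formulation shares that step, so comparing them would not expose a feed that had already coarsened.

Could the crystals aggregate there? They have polyvinyl alcohol at a tenth of the drug mass as a steric barrier, plus dodecyl sulfate for charge repulsion. At 250 nm, I estimate roughly 20 square metres of surface per gram of drug, giving about 5 mg of polymer per square metre, which should be enough to coat it. Settling over a few hours is slight at this size, and neither mannitol nor leucine adds much ionic strength.

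Ripening deserves more thought, because ketoprofen has some water solubility, roughly 0.1–0.2 mg/ml. However, crystals this size are only a few percent more soluble than bulk material, adsorbed polymer slows their growth, and there is little surfactant to form solubilising micelles. Reaching micron size would mean a fourfold rise in diameter, with about sixty crystals' worth of material ending up in each survivor. That seems unlikely in a few hours at room temperature for a coated suspension that milled down successfully. A drift of tens of nanometres is more plausible, and sizing the feed just before spraying would show it.

I also wonder about losing the smallest crystals on dilution for measurement, but the ketoprofen-saturated water removes most of that driving force while still dissolving the mannitol and leucine.

I expect the powder to redisperse to essentially the milled distribution: one main submicron peak with a median near 250 nm, perhaps roughly 250–300 nm, and at most a small coarse tail. The micron-sized carrier particles will disappear as the matrix dissolves.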